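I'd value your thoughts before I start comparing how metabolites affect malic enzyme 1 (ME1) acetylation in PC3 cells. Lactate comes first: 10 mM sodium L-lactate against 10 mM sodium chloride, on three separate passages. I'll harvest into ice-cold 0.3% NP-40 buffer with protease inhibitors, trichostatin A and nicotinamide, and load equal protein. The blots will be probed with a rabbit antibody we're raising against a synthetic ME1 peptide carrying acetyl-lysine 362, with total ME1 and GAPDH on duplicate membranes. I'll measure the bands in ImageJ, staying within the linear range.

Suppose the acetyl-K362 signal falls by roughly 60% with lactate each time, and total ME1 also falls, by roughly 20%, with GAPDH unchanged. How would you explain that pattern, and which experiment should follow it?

Let's put the numbers on the board. The acetyl signal drops to 0.4 and total ME1 to 0.8, so signal per ME1 molecule is 0.4/0.8, or half of control.

Since the antibody is new, we should ask whether it binds the surrounding sequence regardless of acetylation. If that were all it did, both blots would fall by about 20%. Getting 60% would take strong nonlinearity, and we're in the linear range. Some binding to unmodified ME1 would actually make us underestimate the loss. We might also be seeing another acetylated protein of the same size, but it would have to supply much of the band and respond to lactate, which is less likely with a site-directed antibody.

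So we'd read this as lactate roughly halving K362 acetylation, with a smaller fall in ME1 abundance. We can't yet say that one causes the other. Next, we'd repeat the treatment with and without nicotinamide or trichostatin A in the culture medium, immunoprecipitate tagged ME1, and blot for acetyl-K362 and total protein, with K362R confirming site specificity. If an inhibitor abolishes the drop, we'd knock down candidates from that deacetylase family. If neither does, we'd look at reduced acetylation or competing lactylation by mass spectrometry.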